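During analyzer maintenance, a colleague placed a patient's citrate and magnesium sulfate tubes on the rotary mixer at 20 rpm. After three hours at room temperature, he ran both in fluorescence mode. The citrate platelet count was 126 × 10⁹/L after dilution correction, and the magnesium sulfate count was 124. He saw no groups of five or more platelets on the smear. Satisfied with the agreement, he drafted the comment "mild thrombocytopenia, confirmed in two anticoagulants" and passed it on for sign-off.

The comment should be withdrawn, because the mixer can explain both results. Slow, constant rotation makes platelets aggregate in either anticoagulant. Over three hours, citrate typically loses about 30%, against roughly 15% at rest. Magnesium sulfate loses almost nothing at rest but about a third on a mixer. Agreement between these tubes therefore confirms little. His smear rule would also overlook aggregates of two to four platelets.

He should divide each result by one minus its expected fractional loss. For citrate, 126 / 0.70 gives about 180 × 10⁹/L. For magnesium sulfate, 124 / 0.67 gives about 185. The patient probably has a normal count.

The revised report should retain the measured numbers, describe the mixing, and request a fresh specimen for prompt analysis. It should present the estimates as rough, since patients vary and these allowances are not established for every analyzer or speed.

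During the next maintenance stop, he should use a stationary rack and favor magnesium sulfate over citrate if EDTA is unsuitable. Of the three, only EDTA keeps its count through prolonged mixing.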